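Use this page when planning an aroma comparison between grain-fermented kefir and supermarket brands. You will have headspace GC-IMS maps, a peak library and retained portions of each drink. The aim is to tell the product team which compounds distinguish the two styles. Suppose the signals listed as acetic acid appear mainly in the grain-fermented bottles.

Calling those bottles more vinegary could hide fruity and buttery compounds. On one setup, ethyl acetate and diacetyl jointly mimic three acid peaks, while hundreds of mg/L of acid in kefir can pass unnoticed. Why? Probably that instrument is too insensitive to the acid, although real acid might contribute something. These steps apply either way.

1. Measure the three standards separately, because outcomes differ among labs.
2. Assay the drinks' acid, so you can compare similar bottles. If those with as much or more lack the signals, tentatively rename only signals matching your aroma standards.
3. Double one portion's acid and compare it with an unspiked portion at identical pH. Signals that do not rise cannot represent the acid.
4. Where diacetyl overlaps, set a suitably rated drift tube near 120 °C to shift it clear, then confirm with all three standards. Try a polar column if either aroma compound remains unresolved.
5. Describe the styles using resolved peaks, and use the assay for acid until its signals prove both separate and responsive.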